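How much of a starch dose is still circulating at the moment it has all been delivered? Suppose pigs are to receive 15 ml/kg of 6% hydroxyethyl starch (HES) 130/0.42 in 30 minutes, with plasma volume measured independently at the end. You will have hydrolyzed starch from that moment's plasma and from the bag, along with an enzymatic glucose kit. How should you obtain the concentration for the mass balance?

Most people would read the plasma enzymatically against the bag. To see what that assumes, let T be total glucose units and d the fraction substituted. The enzymes detect only

U = T(1 − d).

Calibration against bag material, with substituted fraction b, divides this signal by (1 − b), giving

apparent T = T(1 − d)/(1 − b).

The answer is low whenever d exceeds b. Since metabolism runs during delivery, you cannot set d equal to b at minute 30. In such pigs, enzymatic values can by then be about a fifth below total-glucose values, probably because d has already risen.

An assay that counts both kinds of unit removes d from the equation. That is the chemical argument for o-toluidine, though it does not prove accuracy in post-infusion plasma. Combine 0.5 ml hydrolysate with 5 ml of 0.6 M o-toluidine in acetic acid, boil for 20 minutes, cool, and read at 405 nm against the bag standards. Use the resulting HES concentration, C, to calculate the circulating fraction as C × plasma volume/dose.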